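When a signal takes several steps to appear, its absence doesn't tell me which one failed. Today's reading concerned a helicase, a motor that separates DNA strands. Attaching a protein to the DNA beforehand can reduce unwinding, as though it barred the way. It probably hinders loading instead, since a helicase loaded first gets past. Real activity is hidden by another requirement of the test.

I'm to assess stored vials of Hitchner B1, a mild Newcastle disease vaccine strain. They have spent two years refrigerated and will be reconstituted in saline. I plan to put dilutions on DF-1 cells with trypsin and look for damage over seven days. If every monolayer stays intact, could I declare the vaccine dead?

Infection corresponds to the helicase's travel, and visibly harming cells is my other requirement. Without it, I would condemn live vaccine. Mine comes after the activity, however, so reordering additions won't help. I need more revealing cells.

Vectors of the related LaSota strain may show nothing on DF-1, and only isolated rounding on HEK293, depending on the construct. They are best titrated on adherent Vero in serum-free VP-SFM. For B1 this is just a suspicion, so I'll test fresh B1 and the stored vials on both DF-1 and Vero in VP-SFM, with 1 µg/mL TPCK-trypsin and matched mocks. I'll score aggregates and monolayer disruption on days 4 and 7, and trust blank wells only where fresh B1 gives clear damage.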